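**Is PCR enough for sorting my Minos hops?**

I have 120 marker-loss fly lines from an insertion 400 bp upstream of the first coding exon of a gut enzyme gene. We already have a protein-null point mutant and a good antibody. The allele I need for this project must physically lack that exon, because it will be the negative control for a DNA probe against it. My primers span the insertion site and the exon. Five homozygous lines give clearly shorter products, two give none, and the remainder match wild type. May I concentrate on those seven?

**Best answer**

The usual approach is to keep lines with altered PCR products, and its flaw is that it overlooks small or distant lesions. That matters when any loss-of-function allele would serve, because a line with a normal band and intact exons can occasionally lack detectable protein. For that purpose, you would stain every line first.

You, however, need the exon's DNA to be gone. A line that made no protein but retained the exon would still bind your probe, so it would be useless to you. Your primers span exactly the region that matters, and PCR is the right screen.

Go ahead with the seven. Sequence the five short products to locate their breakpoints, since a deletion may extend away from the exon or remove only part of it. For the two blanks, check the DNA with an unrelated primer pair, then move your primers outward. A blank can reflect a lost primer site or a retained piece of the element. Keep a line that lacks the entire probe target, and discard the normal-sized lines.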